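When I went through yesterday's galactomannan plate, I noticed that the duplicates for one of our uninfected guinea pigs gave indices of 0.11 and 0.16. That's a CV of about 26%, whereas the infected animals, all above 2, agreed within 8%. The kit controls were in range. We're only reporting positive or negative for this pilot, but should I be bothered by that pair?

No, that pair is fine, and you can report the animal as negative. Both wells are far below the usual serum cutoff of 0.5, and your kit controls passed.

The CV looks large only because the mean is so small. Your duplicates differ by 0.05 index units, which near background can come from slight differences in washing or reading. The same gap around an index of 2 would give a CV below 2%, so the pair agrees well in absolute terms and doesn't need repeating.

If you'd like a rule for the rest of the pilot, I'd use this one:

1. Accept clear negatives when both wells are well below the cutoff, regardless of CV.
2. Apply a CV limit, such as 20%, only to samples near or above the cutoff.
3. Retest from a fresh aliquot when duplicates fall on opposite sides of the cutoff, since that could change the call.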